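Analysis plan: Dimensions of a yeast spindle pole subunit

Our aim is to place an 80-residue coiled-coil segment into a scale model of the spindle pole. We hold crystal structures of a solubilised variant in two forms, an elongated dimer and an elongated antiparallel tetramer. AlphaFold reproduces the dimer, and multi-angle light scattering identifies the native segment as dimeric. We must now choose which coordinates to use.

The choice will depend on solution shape. Existing evidence cannot exclude a compact pair of hairpins, whose mass is identical and which both crystallisation and AlphaFold could pass over for a similarly stable packing.

Samples. We will determine native and variant masses across a tenfold dilution series, then record size-exclusion-coupled small-angle X-ray scattering where one species predominates.

Primary outcomes. Length will be the largest distance in the pair distribution, P(r). Cross-sectional radius, Rc, will come from fitting intensity I against scattering vector q as ln[qI(q)] = constant − q²Rc²/2, within qRc < 1.3.

Decision rule. A length around 120 Å and radius of 8–9 Å will favour the elongated dimer. Around 60 Å and 10–14 Å will favour two helices per chain.

Modelling. In the latter case, we will cut the tetramer at its midpoint and connect adjacent helix ends with short loops, keeping the hydrophobic core. All complete candidates will be fitted to the full curve, seeking χ² near 1–2 without systematic residuals.

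Limits. The result will remain a model. Resolving register or orientation will require crosslinking or mutagenesis.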